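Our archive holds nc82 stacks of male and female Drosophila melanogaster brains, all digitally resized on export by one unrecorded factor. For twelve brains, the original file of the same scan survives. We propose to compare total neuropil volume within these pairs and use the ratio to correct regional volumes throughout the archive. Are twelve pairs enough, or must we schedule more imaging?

Review: Shrinkage during storage is the obvious worry, but both files in each pair come from one scan.

I looked harder at letting a total speak for its parts, since pooling misleads when the parts behave differently. In movement research, for instance, mixing early learning trials with settled ones lowers the estimated rate of error correction. In these brains, broad volumes mask the male enlargement of the protocerebral arch, ring, lateral junction and pars intercerebralis, although it is plain enough in raw slices to reveal a brain's sex.

Your ratio, however, measures digital resizing, which multiplies every volume by the same amount. Nothing is left unchanged to dilute it. Twelve pairs are ample, with no more imaging. Average their original-to-export volume ratios and multiply every archived volume by the result, in the arch and ring as everywhere else.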